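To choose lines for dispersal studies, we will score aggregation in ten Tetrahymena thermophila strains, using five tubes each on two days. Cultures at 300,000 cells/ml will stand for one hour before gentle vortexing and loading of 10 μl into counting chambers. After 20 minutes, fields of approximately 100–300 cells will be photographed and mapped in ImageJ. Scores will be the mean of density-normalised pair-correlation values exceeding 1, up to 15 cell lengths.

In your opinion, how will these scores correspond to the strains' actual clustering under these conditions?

Pair correlation compares the number of cell pairs found at each separation with the number expected if the same cells were scattered randomly across the field. Random placement gives values near 1, while clustering gives higher values at short distances. Vortexing disperses existing groups, so the photographs capture what each strain rebuilds in the same 20 minutes.

Could a picture with 300 cells score higher than one with 100 simply because it holds more neighbours? The random expectation rises with the count too, so that effect cancels. Sparse pictures are noisier, and averaging only values above 1 turns some noise into a slight upward offset. However, even 100 cells supply very roughly a thousand pairs or more within 15 cell lengths. The offset should therefore differ between pictures by only several hundredths, enough to shuffle near ties at most.

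The scores should track actual clustering, with strongly aggregating strains scoring highest and randomly distributed strains just above 1. Lines that score consistently high or low across tubes and days are sound choices for the dispersal studies.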